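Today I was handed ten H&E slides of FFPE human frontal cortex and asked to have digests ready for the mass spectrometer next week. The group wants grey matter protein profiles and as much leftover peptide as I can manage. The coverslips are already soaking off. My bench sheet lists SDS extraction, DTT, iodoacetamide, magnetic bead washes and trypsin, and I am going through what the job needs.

These lysates will contain eosin, so I must reorder my sheet. Reducing and alkylating in H&E lysate can waste up to 80% of the yield, probably through that dye, and equal-mass injections would hide it from me. I will extract without either reagent, bind to beads in 70% acetonitrile, and do two 70% ethanol washes and an acetonitrile wash. DTT, iodoacetamide and trypsin come afterwards, in ammonium bicarbonate. That should give roughly unstained yields. The evidence is slim, so I will first assay peptide from equal amounts of spare stained and unstained cortex.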